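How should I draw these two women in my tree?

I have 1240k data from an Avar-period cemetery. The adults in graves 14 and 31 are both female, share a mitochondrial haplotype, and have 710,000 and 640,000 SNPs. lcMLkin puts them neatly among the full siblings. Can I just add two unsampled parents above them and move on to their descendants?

Best answer: First look at how their sharing runs along the chromosomes, because they could still be mother and daughter. lcMLkin can inflate k0, the fraction with no allele identical by descent, enough to put such a pair among siblings, even at your coverage. The error rate isn't established, so check even if your tree looks fine.

Impute each woman separately with GLIMPSE and run ancIBD. For all your pairs, plot the count of segments over 12 cM against their total length. A few very long segments covering nearly all the autosomes indicate mother and daughter. More pieces covering about three quarters indicate sisters.

Then plot pseudo-haploid mismatch rates in 1 Mb windows, widening them until the standard error is well under 0.25b, with b being your unrelated average. Mother and daughter hover around 0.75b throughout. Sisters move between long stretches at 0.5b, 0.75b and b.

If both checks agree, trust them over k0, and add those parents only if the answer is sisters. Otherwise, conflicting or sparse results mean "first degree, type unresolved".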